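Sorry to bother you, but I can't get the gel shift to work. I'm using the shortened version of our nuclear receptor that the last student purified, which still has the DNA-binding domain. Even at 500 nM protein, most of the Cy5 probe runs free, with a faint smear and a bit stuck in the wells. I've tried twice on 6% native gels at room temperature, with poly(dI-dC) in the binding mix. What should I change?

My best bet is that the complex is weak and falling apart in the gel, with some aggregated protein accounting for the signal in the wells. I'd work through these in order:

1. Stabilise the complex. Pre-run and run the gel at 4 °C in 0.25 to 0.5x TBE at about 100 V. Bind for 20 to 30 minutes in 20 mM HEPES pH 7.9, 50 to 75 mM KCl, 1 mM fresh DTT, 5 to 10% glycerol and 0.1 mg/ml BSA, with about 5 nM probe. Load without blue tracking dyes, which can show up in the Cy5 channel.
2. Reduce the competitor. The microgram amounts of poly(dI-dC) used for extracts can soak up purified protein, so try 0, 50 and 250 ng per 20 µl.
3. Check whether it needs a partner. Many nuclear receptors, including RAR, VDR and PPAR, need RXR to bind well, and removing the ligand-binding domain can weaken dimerisation. Confirm that the construct retains the extension just after the zinc fingers, and that your probe is annealed and has the right half-site spacing and orientation.
4. Make sure the protein has survived storage. Spin a fresh aliquot at top speed for 10 minutes in the cold, remeasure the concentration and check it by SDS-PAGE. Zinc fingers suffer from oxidation and chelators, so leave EDTA out of the binding mix and add about 10 µM zinc chloride.

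For the next gel, run 0, 50, 150, 500 and 1,500 nM spun protein in the cold, with and without poly(dI-dC), adding RXR if appropriate. A shift only without competitor means either that you were using too much or that binding is nonspecific. A 100-fold excess of unlabelled probe should remove a specific band, while a mutated site should not.

If there is still no shift on a known consensus element, I'd purify a fresh batch, as inherited preps can look intact on a gel and still be inactive.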